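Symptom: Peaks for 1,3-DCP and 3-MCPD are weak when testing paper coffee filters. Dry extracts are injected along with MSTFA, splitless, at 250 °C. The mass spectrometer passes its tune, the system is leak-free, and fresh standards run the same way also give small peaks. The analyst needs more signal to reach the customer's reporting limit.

The usual response is to keep the inlet hot for thorough vaporization, but that probably expels MSTFA, which boils near 130 °C, before it finishes reacting. Set the inlet to 100 °C instead. Expect somewhat under half the response of a fully derivatized standard. For half or better, program the inlet from 60 to 250 °C at 2 °C/s and stay splitless for 120 seconds. Results vary between laboratories, so confirm with replicate injections above and below 100 °C. Compare raw areas, since ratios to labeled analogues hide the change.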